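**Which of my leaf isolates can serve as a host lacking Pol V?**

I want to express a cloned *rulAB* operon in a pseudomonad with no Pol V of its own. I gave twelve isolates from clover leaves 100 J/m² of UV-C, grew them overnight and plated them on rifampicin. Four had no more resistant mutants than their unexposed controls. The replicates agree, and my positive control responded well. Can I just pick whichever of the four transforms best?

**Best answer**

A colony on your rifampicin plate appears only when a cell line both acquires a mutation and stays alive. If UV kills nearly everything, few induced mutants remain, yet the survivors still produce a dense culture by morning. A strain with active Pol V can therefore look blank at 100 J/m² and show induction of tens of times at a much lower dose. You may have picked your four most UV-sensitive isolates, and even strains with several *rulAB* operons can be sensitive.

Your replicates all share this bias, and your control may simply tolerate more UV. Retest before choosing:

1. Divide independent mid-exponential cultures of each candidate among 0, 2, 5, 10, 20 and 100 J/m². Match medium, density and liquid depth.
2. Treat strains with and without Pol V identically, since some induction can occur without it.
3. Plate dilutions straight from the exposed suspensions to measure survival.
4. Regrow overnight in darkness, then divide resistant cells per mL by viable cells per mL.
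5. Divide the median frequency at each dose by the median at zero. Apply a rank-based test, corrected for multiple comparisons.
6. Go lower if 2 J/m² gives the largest response or still kills heavily. If no dose kills, check the lamp and shielding.

These doses are a starting point, since the evidence covers few strains and killing is only the likely explanation. Your own survival counts will show whether the range fits.

For now, label all four "inconclusive; lower doses not tested". Afterwards, shortlist those that behave like the control lacking Pol V at doses they survive well, and search their genomes, plasmids included, for *rulAB* relatives and *imuC*. Only then choose by ease of transformation.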